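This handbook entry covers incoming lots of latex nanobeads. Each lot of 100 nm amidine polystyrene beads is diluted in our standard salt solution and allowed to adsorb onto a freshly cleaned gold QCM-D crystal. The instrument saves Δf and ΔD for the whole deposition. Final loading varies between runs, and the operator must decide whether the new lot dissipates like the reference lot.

A quick endpoint ratio would mistake crowding for a difference between lots.

1. Check the attachment. Beads suspended on tethers have no reachable zero-coverage ratio and need the prefactor of ΔD = a|Δf|^0.85. Ours touch the gold, so the standard extrapolation is valid.
2. Zero both signals before injection, because offsets corrupt small shifts.
3. Fit ΔD/|Δf| linearly against |Δf|, above the noise but under about 5% coverage, where frequency still tracks bead number.
4. Compare the intercept with the reference lot's, since each represents an isolated bead.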